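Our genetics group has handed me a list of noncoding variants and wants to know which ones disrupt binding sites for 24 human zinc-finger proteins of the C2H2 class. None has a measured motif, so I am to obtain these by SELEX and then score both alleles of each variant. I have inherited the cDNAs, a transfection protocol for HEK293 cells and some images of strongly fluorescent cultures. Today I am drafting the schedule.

I should produce all 24 in wheat germ extract and hold the transfections in reserve. Every protein without a motif drops out of the variant analysis, so this choice sets how much of the question I can answer. For planning, I would count on about a dozen motifs from wheat germ, four from lysate, and two or three from E. coli translation. Those glowing cultures tell me only that the fusions express, and a tidy western would add little.

So I will schedule SP6 constructs with N-terminal eGFP, plus isolated arrays for the largest proteins, followed by coupled expression at 5 µL per selection per cycle. Selections will run on anti-GFP beads with zinc present. Plant-made protein should not distort my allele scores, since preferences generally agree when both sources work.

My forecast is soft, and an early same-batch comparison with matched constructs and known binders will test it. I will score variants only against confirmed motifs, attempt lysate rescue for the rest, and mark any protein still lacking a motif as unassessed.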